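You might cross a bacterial protein off your list of secreted factors because its enzyme-tagged version, though abundant, never turns up in host cells. Put the enzyme on the other end, however, and it may be delivered well. The first placement possibly concealed a signal or spoiled folding.

You might likewise dismiss a human TRPM2 channel as defective when it sits in the membrane and passes little current. But trim its three HA tags to one, and function largely returns. The longer tag probably interferes with gating. Each time, the means of detection changes the thing detected.

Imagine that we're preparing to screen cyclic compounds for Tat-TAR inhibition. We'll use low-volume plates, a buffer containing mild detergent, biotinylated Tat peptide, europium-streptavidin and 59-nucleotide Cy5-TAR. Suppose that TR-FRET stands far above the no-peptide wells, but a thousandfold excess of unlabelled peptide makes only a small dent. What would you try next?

Everything here rests on one tagged arrangement, and extra bulk can make contacts as well as break them. Streptavidin is our enzyme or triple epitope, and plentiful light proves no more than plentiful protein did. This time we gain nonspecific signal, possibly by clustering, and would overlook real inhibitors.

The bacterial example tempts you to move the biotin. With Tat-TAR, though, putting it on the RNA doesn't restore specificity, whether streptavidin carries donor or acceptor. Switch to N-terminal FLAG and europium anti-FLAG, and cut TAR to 31 nucleotides, which makes the signal more dependent on its bulge. Try 50 nM partners and 2.5 nM antibody. You'll get less light, but keep the design if binding-site mutants lose signal and a tenfold excess of wild-type competitor removes most of it.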